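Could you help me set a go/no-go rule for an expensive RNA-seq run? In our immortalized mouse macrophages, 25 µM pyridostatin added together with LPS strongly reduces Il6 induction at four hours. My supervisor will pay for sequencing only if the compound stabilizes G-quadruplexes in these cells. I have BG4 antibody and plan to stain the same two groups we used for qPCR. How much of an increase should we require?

Reusing your qPCR groups is the natural choice, but it could cancel a sound project. LPS given with or before pyridostatin can erase the BG4 increase even while cytokines remain suppressed.

Base the decision on unstimulated cells given vehicle or 25 µM pyridostatin for four hours. Measure BG4 intensity per nucleus, and divide the treated mean by the vehicle mean in each of three independent experiments. Go ahead if the ratio is consistently above one. That supports stabilization, although it does not establish why Il6 falls.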